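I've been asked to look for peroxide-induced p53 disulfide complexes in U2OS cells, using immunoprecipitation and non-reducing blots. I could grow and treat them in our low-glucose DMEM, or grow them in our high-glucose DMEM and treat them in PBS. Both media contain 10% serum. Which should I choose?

The second option tidies up the exposure but ignores the preceding days, and physiology often lags behind a change of conditions. I recall that yeast kept waiting longer in slow culture can survive later near-starvation less well, for unknown reasons.

My waiting period is the time in DMEM. In HEK293T cells, high glucose suppresses peroxide-induced p53 complexes, probably by feeding disulfide reduction, and PBS doesn't restore them. For U2OS I can only suspect the same false negative.

I'll take the first option, using 1 g/L glucose for both growth and treatment, and piloting overnight against several days of adaptation. To settle the suspicion, I'll run high-glucose dishes alongside, with untreated and 200 µM diamide controls in each medium, before calling any blank lane real.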